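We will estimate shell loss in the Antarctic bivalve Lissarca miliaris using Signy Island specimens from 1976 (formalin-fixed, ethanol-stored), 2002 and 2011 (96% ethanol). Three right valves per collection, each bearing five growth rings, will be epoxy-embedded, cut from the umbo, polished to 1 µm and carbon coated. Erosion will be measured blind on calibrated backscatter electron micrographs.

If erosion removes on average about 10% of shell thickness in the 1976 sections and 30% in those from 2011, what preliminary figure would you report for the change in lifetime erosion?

I first ask what separates these collections besides their dates. Species, site, valve and ring count match, so the shells had roughly equal time to erode in life. Preservation differs, however, and blind measurement won't cancel that. Poorly buffered formalin turns acidic and can etch carbonate, while the 1976 shells have also spent longest in storage.

Which way would that push the result? Any extra dissolution falls on the 1976 shells, which are the less eroded ones. If even half of their 10% loss arose in the jar, the true increase would be 25 percentage points instead of 20. To manufacture the trend, storage would have to remove an extra fifth of the thickness from the 2011 shells. That is implausible in 96% ethanol, where calcium carbonate is barely soluble. I can check on the same micrographs, because preservative attack should also etch the inner surface that the mantle protected in life.

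I also wonder about the denominator, since thinner shells would lose a larger percentage for the same depth of erosion. But they would need to start at one third of the thickness to explain the whole difference, which is unlikely at matched age and would be obvious in section.

I would therefore report a preliminary increase of about 20 percentage points of shell thickness, from 10% in 1976 to 30% in 2011, or roughly threefold, in five-ring animals with three valves per collection. Any formalin damage would make that an underestimate.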